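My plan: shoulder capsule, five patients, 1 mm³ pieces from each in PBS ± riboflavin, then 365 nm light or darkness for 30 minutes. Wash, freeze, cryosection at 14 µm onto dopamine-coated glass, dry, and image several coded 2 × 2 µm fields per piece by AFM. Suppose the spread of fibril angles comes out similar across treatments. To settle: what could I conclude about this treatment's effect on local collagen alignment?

Riboflavin and UVA crosslink collagen largely where it lies, and these unloaded pieces have little to pull fibrils into line. Could drying hide a real difference? It would have to rotate fibrils enough to make the groups converge. A 14 µm section stuck to glass mainly loses thickness, however, so fibrils narrow and pack closer while largely keeping their in-plane angles. Every group is also dried alike, making that masking unlikely.

Comparing treatments within each patient (n = 5), I could conclude that riboflavin plus light produced no detectable change in local collagen alignment at the 2 µm scale, with the confidence interval showing how large an effect remains possible.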